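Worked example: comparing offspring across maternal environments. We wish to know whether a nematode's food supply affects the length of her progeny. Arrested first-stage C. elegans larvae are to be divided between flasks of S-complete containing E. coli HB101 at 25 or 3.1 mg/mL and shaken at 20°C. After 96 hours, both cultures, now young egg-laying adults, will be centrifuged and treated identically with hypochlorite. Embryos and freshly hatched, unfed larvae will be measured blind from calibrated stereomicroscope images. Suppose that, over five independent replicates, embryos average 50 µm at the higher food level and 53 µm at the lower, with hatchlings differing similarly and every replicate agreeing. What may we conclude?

The offspring are measured before they feed, and an embryo's outer length is essentially fixed when its eggshell forms inside the mother. A consistent difference therefore points to something that happened on the maternal side.

The main alternative to consider is maternal age. Less food can slow development, so at 96 hours your restricted mothers may be developmentally younger, and offspring size does vary with age. However, younger C. elegans mothers tend to produce smaller embryos and hatchlings. To explain your result through age, the restricted mothers would have to be appreciably further into adulthood than the well-fed ones, which is the reverse of what a delay produces. Both cultures are also young egg-laying adults, which limits the gap. Any remaining lag is more likely to shrink your difference than to create it.

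You might also wonder about collection, since poorly fed mothers can retain eggs, and hypochlorite would then release older embryos. But the embryo elongates by folding within its shell, so a different mix of stages should not add 3 µm to egg length. The hypochlorite treatment is identical, and the matching difference in hatchlings argues against mere swelling or distortion of the shell.

You may conclude that, under these conditions, mothers raised on 3.1 mg/mL HB101 produce longer progeny than mothers raised on 25 mg/mL. Their embryos are about 3 µm, or 6%, longer, and the difference persists at hatching. This is a maternal effect of food supply on offspring length, although its mechanism and any benefit to the larvae are separate questions.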